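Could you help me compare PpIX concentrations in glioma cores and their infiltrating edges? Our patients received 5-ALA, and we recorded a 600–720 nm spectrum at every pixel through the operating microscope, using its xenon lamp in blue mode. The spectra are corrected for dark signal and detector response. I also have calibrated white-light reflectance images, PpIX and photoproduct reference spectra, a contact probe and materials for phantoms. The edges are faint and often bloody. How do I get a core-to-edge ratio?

Your ratio depends on the faint edge signal, so the background matters most. Blue mode is filtered white light, and some red light leaks through and reflects off tissue. This leakage grows with wavelength, survives your corrections and can outweigh the falling autofluorescence. Forcing the background downward would probably underestimate weak PpIX and inflate your ratio.

1. Fit each pixel as F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are the photoproduct spectra. Keep a and cₖ nonnegative. Leave b₀ free, and **allow b₁ to be positive or negative**.

2. Inspect residuals from PpIX-free phantoms, normal tissue and glare. Add curvature or a measured leakage spectrum only if systematic structure remains.

3. Add known PpIX signals to blank spectra and refit with and without the slope restriction. The expected bias rests on reasoning, so this tells you its actual size.

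4. Calculate the covariance s²(AᵀA)⁻¹ from the design matrix A and residual variance s². The 99.99% half-width h is about 3.9 standard errors of a. Display pixels with opacity max(0, 1 − h/a), or zero when a is zero. Avoid a fixed concentration cutoff, since blood can raise the detection limit tenfold or more.

5. Divide a by Rx·Rm^p, using reflectances at 465–485 nm for Rx and 625–645 nm for Rm. Determine p, limits on the correction factor and the concentration scale from phantoms spanning realistic absorption and scattering. Distrust the correction below about 1% blood.

6. Validate against the probe and against dilutions with matched blanks, requiring a contrast-to-noise ratio above three.

7. Calculate each patient's ratio from regional means, retaining undetected pixels so that the edge mean is not inflated. If the edge is indistinguishable from zero, report a lower bound on the ratio.

Clinical evidence for this approach is limited, and identifying tumour still requires histology.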